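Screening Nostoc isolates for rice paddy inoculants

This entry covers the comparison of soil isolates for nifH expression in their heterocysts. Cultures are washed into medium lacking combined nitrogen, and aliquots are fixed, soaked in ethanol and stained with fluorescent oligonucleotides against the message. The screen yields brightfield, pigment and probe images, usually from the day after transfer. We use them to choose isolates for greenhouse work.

1. **Never reject an isolate on one blank harvest.** Newly finished heterocysts may be temporarily unstainable, probably because their envelopes are tightest when young.
2. **Harvest at 8–20, about 24 and about 48 hours, and pilot times between.** Signal lost after one day can be back after two. This guidance comes from a single Anabaena strain, so establish the schedule for each Nostoc.
3. **Standardize the 70% ethanol soak.** Allow one hour on the bench, 3–5 hours at 4°C and one more on the bench. Changing the treatment may shift the gap.
4. **Assign stages before viewing the stain.** Weakly pigmented cells with thick envelopes are mature. Assuming that every late positive is a proheterocyst would hide their recovery.
5. **Tabulate the percentage labeled per stage and harvest.** Use stage-matched unprobed cells as the baseline, because background changes with development. Recovery may involve only some aging cells.
6. **Check blanks with a ribosomal RNA probe and RT-qPCR.** Missing ribosomal signal alongside persistent nifH RNA points to poor access, so keep that isolate in contention.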